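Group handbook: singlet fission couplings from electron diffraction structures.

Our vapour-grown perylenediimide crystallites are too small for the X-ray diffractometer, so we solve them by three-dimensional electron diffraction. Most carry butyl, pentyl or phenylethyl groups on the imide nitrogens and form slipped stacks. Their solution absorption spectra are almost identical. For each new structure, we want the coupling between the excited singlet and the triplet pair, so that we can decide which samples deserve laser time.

These couplings come from a pair of neighbours cut out of the lattice, usually with shortened side chains to save computing time. The frontier orbitals have nodes at nitrogen, so shortening barely affects excitation energies. However, a chain lying over the neighbour's π core can change the coupling up to about twofold, in either direction.

1. Examine the dimer with complete chains, looking for atoms near the partner's core. A long-axis slip of about 2.7–3.2 Å with a short-axis slip near 0.4 Å is a warning, because it brings chain hydrogens close to carbons carrying the active orbitals.
2. Keep each contacting chain through the atoms that make contact, retaining at least ethyl. Preserve its crystal orientation, the slips and the spacing. This step matters most. Hydrogen and methyl both lose the contact, so they can agree while both are wrong.
3. Compute the monomer ground, excited singlet, triplet, cation and anion states, from which the dimer states are built. Start with CASSCF(8,8).
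4. Mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair, since this typically raises the coupling about tenfold.
5. Evaluate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), where H and S are Hamiltonian and overlap elements of the resulting initial and final states. Check both exciton combinations, because the dark one may dominate.
6. For every packing with contacts, compare V with the full-substituent value at one affordable level. Lengthen the cap until they agree, then reuse that model. This is needed because support for ethyl is limited and computational, and the contact explanation is inferred from geometry. Test branched and aryl groups separately.
7. Rank samples only where differences clearly exceed the remaining truncation error. For rates, compare V² exp(−ΔE/2kT), where ΔE is the triplet-pair energy minus the singlet energy, including dynamic correlation. Hydrogen caps suffice for these energies.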